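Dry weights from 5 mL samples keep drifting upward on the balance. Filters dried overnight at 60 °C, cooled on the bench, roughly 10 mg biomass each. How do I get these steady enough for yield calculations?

The dried filters and biomass are most likely taking up moisture from the air. Move them straight from the oven into a desiccator with fresh silica gel, cool for 30 minutes, then remove one at a time and read after a fixed interval, say 15 seconds. Dry and weigh the empty filters the same way, and subtract the mean change in three blanks given medium and the same wash.

Redry a few for two hours. Agreement within 0.2 mg is 2% of your biomass, adequate for most yields. Your existing samples can be redried too.

If readings still wander, especially in both directions, suspect static and weigh in a foil pan. Glass fibre filters absorb less water than cellulose, and sampling 10 to 20 mL shrinks the relative error.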